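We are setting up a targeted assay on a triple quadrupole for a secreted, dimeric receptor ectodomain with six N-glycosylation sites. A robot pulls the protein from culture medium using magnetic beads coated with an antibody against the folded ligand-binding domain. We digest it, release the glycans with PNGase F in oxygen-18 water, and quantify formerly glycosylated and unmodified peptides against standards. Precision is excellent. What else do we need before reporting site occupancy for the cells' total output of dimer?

You most need a preparation that does not depend on that antibody. Beads that recognize a fold collect a subset of the dimers, and occupancy in such a subset can be around 20 percentage points or more too high, even in domains the antibody never touches. Isotope labeling and peptide standards cannot account for molecules left in the well.

1. Confirm the population you want. Bead values would be appropriate for a bead-purified product, but total dimer output requires the remaining steps.
2. Express the ectodomain with a His tag in two or more independent cultures. Send part of each harvest to the antibody beads and part to nickel resin.
3. Run the nickel eluate over a size exclusion column and collect the dimer peak, since the tag also brings down other assembly states. Verify it on a native gel, bearing in mind that a dimer of the right size can still be misfolded.
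4. Give both preparations the same digestion, labeling and acquisition. For each site, divide the calibrated signal of the formerly glycosylated peptide by the sum of that signal and the unmodified peptide's.
5. Judge each site's difference between routes against its variation between cultures. A six-site average could conceal one badly affected site.
6. Report the tag-captured, size-selected values as your estimate for secreted dimer, and state the purification beside every result.

For a further check, recover the dimers left in the bead supernatant and assay them. If the beads take a fraction f of the dimers, overall occupancy should equal f × bound occupancy + (1 − f) × unbound occupancy.

The size of this effect rests on limited evidence from a different protein, so no standard correction is justified. If a glycan hinders your antibody, the beads could even read low. Neither preparation tells you about protein degraded before secretion.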